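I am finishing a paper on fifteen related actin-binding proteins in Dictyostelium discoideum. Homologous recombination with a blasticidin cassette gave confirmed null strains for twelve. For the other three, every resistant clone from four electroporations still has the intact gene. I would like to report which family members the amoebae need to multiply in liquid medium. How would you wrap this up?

Report twelve genes as dispensable in your medium, with growth rates given separately, and three as "Undetermined (no disruptants recovered)". An inefficient construct or locus would fail in all four electroporations, just as a lethal deletion would.

To judge the odds, find how often your protocol fails on Dictyostelium genes known to be dispensable, and call that f. If p is the essential fraction and those genes always fail, a failed target is essential with probability p / [p + (1 − p)f]. Whenever p is well below f, as it may be among overlapping actin-binding proteins, most failures are technical. Also compare your three with 15 times f.

Then search the literature and stock collections for verified nulls. For genes still unresolved, use a conditional approach, such as deleting the native gene in cells carrying a repressible copy. Switch that copy off, confirm protein loss, and compare growth with unrepressed cells in independent clones. Residual protein can hide a requirement. Claim essentiality only where verified inactivation stops multiplication, and count no untested gene as essential.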